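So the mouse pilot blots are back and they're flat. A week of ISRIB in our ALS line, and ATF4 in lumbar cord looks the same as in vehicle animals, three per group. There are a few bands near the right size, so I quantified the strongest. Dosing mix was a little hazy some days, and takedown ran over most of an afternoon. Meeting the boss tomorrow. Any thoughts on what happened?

My first suspicion is that you measured the wrong band, with uneven drug exposure close behind. This pilot can't yet tell you whether ISRIB works. I'd check these in order:

1. The strongest band may not be ATF4. It is scarce in cord, runs near 50 kDa, and many antibodies give brighter nonspecific bands. Rerun your lysates beside mouse fibroblasts that are untreated, given tunicamycin (2 µg/mL for four to six hours), or given tunicamycin plus 200 nM ISRIB. Quantify only the band that rises with stress and falls with drug in those controls.

2. The haze probably means precipitation, assuming your mix should be clear. ISRIB is poorly soluble, so those days may have been underdosed. Make it fresh from fully dissolved DMSO stock, warm it gently, and confirm it stays clear in the syringe. A common regimen is 2.5 mg/kg intraperitoneally in a DMSO and PEG400 vehicle. Send any spare plasma or cord for LC-MS.

3. The long takedown could have blurred an effect. ATF4 turns over in under an hour or so and can rebound as drug levels fall. Check the correct band against collection order. Next time, stagger dosing so each mouse is collected two to four hours afterward, alternate groups, and freeze immediately.

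4. There may be little ATF4 elevation to suppress at this age, or it may be confined to motor neurons and diluted in whole cord. You need wild-type littermates to know, and three per group would only reveal a large change.

5. ISRIB can partly restore translation in stressed cultured neurons while leaving ATF4 and its targets high. That isn't universal and may not hold in cord, but if they stay flat after these fixes, check puromycin incorporation in motor neurons before calling the drug inactive.

The quickest way forward is the control blot plus qPCR for Chac1, Trib3 and Ddit3 on any remaining tissue, ideally alongside wild-type cord. If bulk tissue shows no disease signal, fall back on RNAscope for those targets in ChAT-positive neurons.

Tomorrow, bring the uncropped blots and say that the pilot was inconclusive, with fixable problems in readout and dosing. Propose a week of validation, then a timed study with about six per group before committing to longer treatment.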